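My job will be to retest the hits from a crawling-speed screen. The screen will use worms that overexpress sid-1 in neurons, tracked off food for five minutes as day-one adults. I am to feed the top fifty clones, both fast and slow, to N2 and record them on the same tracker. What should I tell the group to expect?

My first thought is smaller effects, since the winners of any screen are partly lucky. But I am also changing which cells respond to the treatment, and speed can go up or down. What I measure is a net result over all the affected tissues. If a gene does opposing jobs in two of them, sparing one could expose the other. Partial loss might also act differently from severe loss.

The screening strain takes up RNA into neurons, whereas N2 neurons largely resist feeding RNAi. A clone could slow the first through its nerves and speed up the second through some other tissue. If I forecast only shrinkage, we'll blame that on the tracker.

So I'll predict many weaker or absent effects, and possibly a few strong opposite ones, because an RNAi-enhanced worm is more than a wild type with larger responses. Such reversals occur with gut dye uptake, for reasons still unproven. For speed, I can only suspect them.

To find out, I'll track both strains together at the same stage, normalise each to its own empty vector, and test two-sided. Clones with intervals on opposite sides of zero get their own list and an independent repeat. I'll dilute those with empty-vector bacteria in the screening strain, where recovering the N2 direction would suggest depth. Failing that, I'll compare neuron-only knockdown with gut-only and muscle-only knockdown.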